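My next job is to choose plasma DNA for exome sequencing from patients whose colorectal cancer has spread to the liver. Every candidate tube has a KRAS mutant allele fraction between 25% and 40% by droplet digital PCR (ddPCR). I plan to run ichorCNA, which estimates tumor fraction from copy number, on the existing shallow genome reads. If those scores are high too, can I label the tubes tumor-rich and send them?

When allele fractions are well above 5% in this cancer, ichorCNA follows ddPCR moderately well, which is enough to confirm high burden. That is all I am asking of it.

When would I need more? With scarce tumor DNA, ichorCNA stalls near 5% in some datasets, so I would have to establish its lower limit with healthy and low-burden samples. A negative ddPCR beside a substantial copy number score would also need following up. But my lowest tube is at 25%. The mutation has plainly been found, and a few percent of background could not change which side of "tumor-rich" it lands on.

I should not expect the two numbers to be equal. A heterozygous mutation in a diploid tumor occupies one of two copies, so a 25% allele fraction corresponds to roughly 50% tumor DNA. Gains or losses at KRAS will shift that ratio.

I will run ichorCNA with our usual settings and send the high-scoring tubes for exome sequencing.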